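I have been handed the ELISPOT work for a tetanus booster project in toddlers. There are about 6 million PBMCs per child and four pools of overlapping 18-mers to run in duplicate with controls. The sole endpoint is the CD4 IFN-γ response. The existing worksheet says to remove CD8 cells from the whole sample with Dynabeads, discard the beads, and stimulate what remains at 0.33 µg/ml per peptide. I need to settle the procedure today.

With so few cells, is anything useful going in the bin? If I needed CD8 results too, I would plate those cells on their beads with tenfold more peptide, which would spare me dividing the sample. But this project asks only about CD4 cells, and all of those already reach the plate, unbound, alongside their accessory cells and at a suitably low dose. Keeping the beads would gain me no CD4 wells. I will follow the worksheet, resuspend in 1.2 ml, plate twelve 100 µl wells, and report spots per 500,000 starting PBMCs.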